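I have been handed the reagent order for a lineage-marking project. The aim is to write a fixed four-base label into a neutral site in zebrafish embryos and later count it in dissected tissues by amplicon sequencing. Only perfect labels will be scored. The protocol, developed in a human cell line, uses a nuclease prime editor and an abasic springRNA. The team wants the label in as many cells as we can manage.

The protocol's origin in human cells is what catches my eye. There the abasic spacer boosts exact insertion, but in fish embryos it mainly trims scaffold-bearing products, leaving perfect labels about as scarce as before. I will order a pegRNA carrying a homology arm of around 13 nt, which should label several times more alleles. Because few sites have been characterised, I will try both guides in roughly ten embryos each. My score will be perfect labels over every read, since purity among edits can climb without any extra labelling.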